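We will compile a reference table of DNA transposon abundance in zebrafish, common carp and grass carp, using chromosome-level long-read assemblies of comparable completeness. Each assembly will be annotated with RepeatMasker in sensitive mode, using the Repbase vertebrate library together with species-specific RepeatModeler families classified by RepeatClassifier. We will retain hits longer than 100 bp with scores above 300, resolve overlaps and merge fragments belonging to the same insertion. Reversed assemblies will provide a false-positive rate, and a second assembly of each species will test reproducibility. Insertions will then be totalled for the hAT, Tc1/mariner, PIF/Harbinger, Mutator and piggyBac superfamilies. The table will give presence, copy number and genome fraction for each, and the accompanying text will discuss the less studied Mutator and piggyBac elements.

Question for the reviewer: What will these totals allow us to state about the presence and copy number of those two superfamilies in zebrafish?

A RepeatMasker hit shows that a stretch of genome resembles a library sequence, and it inherits whatever superfamily name that sequence carries. RepeatClassifier also assigns names by similarity to known elements, so the two parts of the library are not independent evidence. One wrongly named consensus can put thousands of real repeats in the wrong row.

That is a particular risk in zebrafish, which has many nonautonomous and nested DNA elements. A consensus with no transposase may be named from a short shared segment, while a chimeric one may collect copies of an abundant unrelated element. A small spillover from hAT or Tc1/mariner would barely alter those totals but could dominate a small Mutator or piggyBac total. Domesticated genes such as pgbd5 could also match piggyBac without being mobile insertions, although they would add few copies.

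The proposed controls address other problems. Comparable long-read assemblies make missing sequence an unlikely explanation for large differences, and merging fragments limits double counting. The thresholds and reversed assemblies deal with chance alignments. A misnamed repeat, however, aligns strongly, disappears on reversal and returns in the second assembly, so it would pass every check. Conversely, a low or zero count could miss ancient copies or families left as unknown.

As they stand, the totals support only a statement that a given number of loci match families labelled Mutator or piggyBac in this library. I am confident that they cannot by themselves establish presence, absence or true copy number. I expect genuine piggyBac elements in zebrafish and am less sure what the Mutator total will represent, but neither judgment would be settled by these counts.

Because the text singles out these two superfamilies, I recommend curating the families behind both totals before publication. The authors should rebuild each consensus from copies aligned with their flanks, looking for the appropriate transposase domain, terminal inverted repeats and target site duplications, typically TTAA for piggyBac and about nine bases for Mutator. They can then claim presence where that evidence agrees and give copy numbers from the supported families as conservative estimates, reporting the remainder as unconfirmed assignments.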